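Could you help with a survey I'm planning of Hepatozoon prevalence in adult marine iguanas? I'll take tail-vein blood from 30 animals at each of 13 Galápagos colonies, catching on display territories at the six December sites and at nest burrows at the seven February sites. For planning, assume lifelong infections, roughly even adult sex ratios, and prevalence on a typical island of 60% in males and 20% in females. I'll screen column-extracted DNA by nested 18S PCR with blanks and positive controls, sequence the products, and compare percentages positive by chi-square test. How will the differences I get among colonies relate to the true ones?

Let's follow a sample from animal to gel, asking what else each step does. A tail-vein needle can draw lymph and dilute the blood, and heparin, if we use it, can inhibit PCR. Iguana red cells are nucleated, so too much blood can clog a column and swamp the reaction with host DNA. These could hide light infections, but to create large colony differences they would have to lose many positives at some sites and few at others. With small, consistent blood volumes, washed columns and nested PCR, that is unlikely. Nested PCR also invites carryover, but our blanks should reveal any substantial contamination.

Now we go back to the dullest step, catching the animal, which also selects its sex. Display territories in December are held by males, while nest burrows in February are dug and guarded by females. Lifelong infection makes a two-month seasonal change unimportant, but it does nothing about this selection.

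Suppose every colony has the same true adult prevalence, 40%. We would find about 18 of 30 positive at each December site and 6 of 30 at each February site. That is a 40-point gap, against sampling errors of roughly 7 to 9 points per colony, so chi-square would almost certainly declare the colonies different. Even if a fifth of each catch were the other sex, we would still see 52% against 28%.

So our differences will mix the true ones with an artificial gap of up to about 40 points favouring December sites, enough to invent, hide or reverse real contrasts. Comparisons within a month remain informative for that sex, but adjustment afterwards cannot separate sex from colony if each colony supplies only one sex. We should catch about 15 of each sex per colony, for example at basking areas, record sex and size, and compare colonies by logistic regression including sex.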